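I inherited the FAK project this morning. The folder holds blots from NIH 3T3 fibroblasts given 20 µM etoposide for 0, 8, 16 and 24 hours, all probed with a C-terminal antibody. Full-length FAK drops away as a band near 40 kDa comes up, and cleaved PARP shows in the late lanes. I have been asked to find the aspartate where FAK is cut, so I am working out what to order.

A quick write-up would call this band a caspase fragment when it may be newly made protein. DNA damage can switch on an internal promoter for FRNK, which matches FAK from methionine 693 onward, while FAK disappears by another route. My antibody sees both proteins, and cleaved PARP only tells me that caspases are active.

The aspartate mutants can wait, since endogenous FRNK would turn up beside every one. What I need first is fibroblasts lacking full-length FAK. I must check that the allele disrupts an upstream exon and spares the FRNK unit. If etoposide raises the band there, it cannot have come from FAK.

Alongside that, I'll add QVD-OPh to our usual cells and verify that PARP cleavage stops. FRNK should persist. I'll also run RT-PCR for its unique noncoding first exon, because shared primers can't tell the messages apart. If these agree, deleting the FRNK-specific noncoding region should remove the band and preserve FAK.

FAK's decline will need its own explanation. For now, my label is "40 kDa C-terminal immunoreactive band."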